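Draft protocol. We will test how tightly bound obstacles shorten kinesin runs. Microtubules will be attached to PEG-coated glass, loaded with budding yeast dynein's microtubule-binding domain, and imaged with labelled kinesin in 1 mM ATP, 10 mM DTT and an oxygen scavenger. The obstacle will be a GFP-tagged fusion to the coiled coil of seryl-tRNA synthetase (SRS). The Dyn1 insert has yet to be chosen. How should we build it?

Comments. The open decision is where to cut a pair of helices that transmit a signal. When sliding between helices regulates a binding site, clamping them to a carrier sets the affinity, and two nearly identical inserts can grip very differently.

Here the helices are dynein's stalk and the clamp is SRS. A fusion of Dyn1 3015–3309 behaves as the weak 89:82 register. It would put fewer obstacles on the track at a given concentration, and kinesin could look more tolerant of tight binders than it is.

Starting at 3019 gives the 85:82 register, but full strong binding also requires a disulfide between K3077C and A3250C. Your DTT would reduce that bond. As an obstacle has no need of the native stalk, replace it altogether.

1. Take the 124-residue globular domain, Dyn1 3097–3220.
2. Flank it with 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers, and substitute this insert into the established mouse fusion vector. Put GFP at the N-terminus.
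3. Express at 16 °C and purify at pH 8.0.
4. Measure microtubule binding, expecting a Kd near 1 µM, roughly ninefold tighter than 3015–3309.
5. Check that value in your motility buffer, and use it to choose how much graft to keep in solution during imaging.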